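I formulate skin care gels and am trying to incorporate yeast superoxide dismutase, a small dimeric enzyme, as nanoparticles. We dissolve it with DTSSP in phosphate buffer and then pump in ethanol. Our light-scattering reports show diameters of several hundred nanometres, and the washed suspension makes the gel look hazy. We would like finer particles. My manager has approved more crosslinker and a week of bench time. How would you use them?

I would use the week to move crosslinking to the end. With DTSSP in the mixture during precipitation, a higher dose can give coarser particles, probably because it ties neighbouring clusters together. That behaviour is known from a tetramer, so your dimer needs its own check.

First, precipitate 1 mL of enzyme at about 3 mg/mL without DTSSP, adding 4 mL of ethanol over four minutes at 600 rpm. Spin for 15 minutes at 15,000 × g and sonicate the solids into 1 mL of phosphate-buffered saline. Fix them with 5 mM DTSSP for an hour at 4 °C. Give them 15 minutes in 30 mM Tris, pH 7.4, then pellet and redisperse.

Over the following days, repeat this alongside your present recipe and a version with half its DTSSP. Measure all diameters in the same buffer before adding any gel base. Assay protein recovery and enzyme activity as well. Should the unfixed material dissolve on resuspension, keep only as much early crosslinker as it takes to hold the particles together.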